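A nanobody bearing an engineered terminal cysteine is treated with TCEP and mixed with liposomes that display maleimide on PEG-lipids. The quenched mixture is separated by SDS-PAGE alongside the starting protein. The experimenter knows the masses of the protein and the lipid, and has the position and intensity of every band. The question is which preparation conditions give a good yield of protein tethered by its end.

Begin with 200-fold TCEP for 5 minutes at room temperature or 15 on ice, desalt immediately, and use 4 mol% maleimide-PEG-lipid plus 4 mol% methoxy-PEG-lipid. The reason follows from how bands arise.

Each thiol can take one lipid. The terminal cysteine supplies one thiol, and the buried disulfide, which 15 minutes at room temperature can apparently break, supplies two more. A surface with 8 mol% maleimide can capture them all. SDS disperses the liposome but leaves these covalent links intact, so a protein of mass P with n lipids of mass L runs near M = P + nL. Hence n = (M − P) / L. With P = 15.5 and L = 3 kDa, one anchor gives 18.5 kDa and three give roughly 25.

Coupling efficiency, conjugated / (conjugated + free), pools every n above zero and therefore cannot reveal extra anchors. Measure it before dialysis, also divide the single-anchor intensity by all conjugate intensity, and choose conditions where both are high.

Gel masses are approximate, and these settings derive from one nanobody. Compare mild and harsh reductions on yours, using mass spectrometry if n must be exact.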